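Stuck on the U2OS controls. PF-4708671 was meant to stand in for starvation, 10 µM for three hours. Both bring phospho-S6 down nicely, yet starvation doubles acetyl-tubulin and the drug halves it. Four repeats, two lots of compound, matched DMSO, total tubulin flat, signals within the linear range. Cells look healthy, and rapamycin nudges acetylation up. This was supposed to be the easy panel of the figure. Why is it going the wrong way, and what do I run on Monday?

My best bet is S6K1's own phosphorylation. Starvation and rapamycin lower phospho-Thr389, whereas PF-4708671 raises it while blocking catalysis. Dephosphorylated, cytoplasmic S6K1 may support tubulin acetylation, and PF would deplete that pool. That mechanism is unproven, and an off-target effect remains possible. Either way, matching phospho-S6 doesn't make the drug a starvation mimic.

On Monday, run DMSO, starvation, PF at 1, 3 and 10 µM, 100 nM rapamycin with and without 10 µM PF, and 1 µM LY2584702, another S6K1 inhibitor. Include 250 nM Torin1 as a candidate replacement. Keep three hours, and blot acetyl-tubulin, phospho-Thr389, phospho-S6 and their totals.

Expect acetylation to fall as PF raises phospho-Thr389. If rapamycin prevents both changes, that supports this explanation. If PF still lowers acetylation with phospho-Thr389 gone, suspect an off-target effect. Interpret LY2584702 by what it does to Thr389. Follow up with S6K1 siRNA, which should lower acetylation and blunt any on-target PF effect.

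For the figure, use starvation alongside rapamycin or Torin1, labeled as mTOR inhibition.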